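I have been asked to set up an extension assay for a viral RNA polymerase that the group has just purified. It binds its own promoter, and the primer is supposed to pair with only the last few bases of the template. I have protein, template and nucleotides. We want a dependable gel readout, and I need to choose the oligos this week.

My instinct is to maximise pairing, but the protein may hide some template bases. I will look for a pre-initiation structure, identify the base at the incoming nucleotide site (+1), and see whether its downstream neighbour is sequestered. My primer should end opposite +1. Failing a structure, I will compare two and three matches on a constant tail.

The essential test uses three mixes: one without the NTP matching +1, if the template allows extension, one with it restored, and one complete. An overreaching primer can pass the first weakly and fail the others, probably because that NTP displaces it. If so, I shorten the overlap. Support for this is narrow, so I need to see those lanes myself.

A primer-free control may be empty even with healthy enzyme. I will judge activity using a dinucleotide complementary to the first two template bases.

Last, I will withhold one NTP and check that the stalled length equals primer length plus last position copied minus overlap, allowing for misincorporation bands about two longer.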